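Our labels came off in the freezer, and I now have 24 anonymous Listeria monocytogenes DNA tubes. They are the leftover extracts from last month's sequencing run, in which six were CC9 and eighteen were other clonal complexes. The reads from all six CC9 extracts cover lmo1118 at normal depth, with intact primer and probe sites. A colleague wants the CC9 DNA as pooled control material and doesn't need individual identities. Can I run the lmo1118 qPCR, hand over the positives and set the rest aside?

Yes, that will work. Negatives are a concern when you screen uncharacterised isolates for a strain, because some members of a CC9 clone can lack lmo1118 even though the reference has it. In that setting you would exclude only isolates assigned to another complex and sequence the remainder. Your tubes contain the very extracts that were sequenced, and every CC9 extract is known to have the target. There is no marker-free CC9 among them to recover, so assays for other complexes would add nothing.

1. Measure the DNA and dilute a portion of each extract to the same working concentration.
2. Run the assay with a known CC9 control, a known non-CC9 control and a no-template well.
3. Call as positive the tubes that amplify in the early cluster with the CC9 control. Repeat any late or doubtful signal.
4. Check that you have exactly six. A different count should prompt a look at pipetting, DNA quality or cross-contamination.

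Once the count agrees, relabel those six, pass them on and put the other eighteen aside.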